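How long must an experiment run before a negative counts? Impatiens buds cultured with gene-delivering Agrobacterium for the standard two or three days show almost no transformation. After six or seven days they transform well, and nobody knows why they need longer. A duration borrowed from faster material can conceal a real response.

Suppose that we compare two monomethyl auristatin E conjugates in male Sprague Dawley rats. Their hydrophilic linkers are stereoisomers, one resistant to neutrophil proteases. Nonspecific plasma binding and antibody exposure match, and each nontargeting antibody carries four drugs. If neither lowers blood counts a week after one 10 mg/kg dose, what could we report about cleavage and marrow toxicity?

Our week, like the short plant culture, is a convention set by something faster. It catches acute injury, which appears to follow hydrophobicity. Cleavage-related injury seems to emerge late, so ruling it out would be like calling the buds untransformable. We could report only that no acute suppression was detected.

The plants need one longer incubation, whereas the marrow effect probably builds through repeated dosing. Our working schedule, which rests on little evidence so far, is as follows.

1. Keep the dose at 10 mg/kg, and give it intravenously on days 1, 8, 15 and 22, alongside vehicle controls, before considering escalation.
2. Measure neutrophils and reticulocytes before the day 8 and day 22 doses, and on day 29.
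3. Grade sternal and femoral marrow on day 29.
4. Treat late divergence between conjugates, confirmed histologically, as support for cleavage-related injury.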